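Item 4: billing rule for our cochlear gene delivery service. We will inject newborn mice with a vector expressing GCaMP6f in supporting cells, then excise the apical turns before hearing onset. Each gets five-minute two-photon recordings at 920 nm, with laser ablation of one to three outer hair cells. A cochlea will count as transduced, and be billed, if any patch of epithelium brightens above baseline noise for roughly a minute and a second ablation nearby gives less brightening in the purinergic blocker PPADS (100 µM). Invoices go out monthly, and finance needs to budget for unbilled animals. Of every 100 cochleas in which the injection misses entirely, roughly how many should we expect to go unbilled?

A missed cochlea goes unbilled only if it fails the rule, so I need to picture one going through the recording beside a transduced one. It lacks GCaMP6f, but it has the same immature supporting cells, receives the same burn and releases the same ATP. The purinergic response happens in both. Can it become visible without the indicator?

At 920 nm the tissue is dim but not black, since flavoproteins and other endogenous molecules emit in the green channel. Calcium loading can shift mitochondrial flavin fluorescence over tens of seconds. Before hearing onset, ATP also makes supporting cells shrink, changing light scattering and moving fluorescent structures through the focal plane. The burn itself can create fluorescent products, although a permanent bright scar should be distinguishable from a transient. These signals would usually be much weaker than GCaMP, but the rule accepts any patch above noise, and a minute suits a slow tissue response.

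I might hope that PPADS sorts this out, yet it acts upstream of both the indicator signal and those intrinsic changes. A reduction supports purinergic involvement without showing expression. The blocker also always comes second, after bleaching, injury and desensitisation. Even with no drug effect, an unspecified amount of less brightening would occur about half the time by chance.

Vector leaking in from a nearby injection does not matter for a complete miss, and random detector noise is unlikely to persist for a minute. My real uncertainty is how often this microscope resolves the intrinsic changes. If roughly four in five misses show some qualifying patch, and most of those dim on the second attempt, about seventy get billed. Those proportions are judgements.

Finance should provisionally expect only about 30 of every 100 complete misses to go unbilled. I have low confidence in that number, but think the risk of billing untransduced tissue is substantial, because native injury responses could satisfy both tests. Before invoicing, add a requirement for cellular GCaMP fluorescence clearly above that of uninjected cochleas imaged identically, which should leave nearly all misses unbilled.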